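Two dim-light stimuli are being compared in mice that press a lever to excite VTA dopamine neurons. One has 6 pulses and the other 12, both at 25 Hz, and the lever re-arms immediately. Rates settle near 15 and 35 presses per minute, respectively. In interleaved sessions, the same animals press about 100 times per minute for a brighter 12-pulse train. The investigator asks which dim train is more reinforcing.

Rejecting these counts as speed-limited would discard a valid comparison. Immediate re-arming hides differences when trains all push animals to their fastest pressing, and a lockout of about 1 s after each train can then separate them. Here, the brighter train shows that both rates lie far below what the mice can manage. Keep the schedule, compare square-root-transformed counts within animals, and read a reliable advantage for 12 pulses as stronger reinforcement. Because schedule effects vary among laboratories, confirm in the existing records that each mouse has this headroom.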